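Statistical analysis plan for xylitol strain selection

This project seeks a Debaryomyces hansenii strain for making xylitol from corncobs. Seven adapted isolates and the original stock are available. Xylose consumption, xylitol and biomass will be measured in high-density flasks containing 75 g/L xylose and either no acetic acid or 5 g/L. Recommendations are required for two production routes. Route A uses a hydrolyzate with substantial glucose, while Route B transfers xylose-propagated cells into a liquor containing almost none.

Design. Inoculum sugar will be an experimental factor. Every strain will be propagated on glucose and on xylose in otherwise identical medium, collected at an equivalent stage with residual sugar confirmed, washed, and pitched immediately. Aeration and pH will be matched.

Rationale. Route A requires cells to move from glucose to xylose under acid stress, whereas Route B does not. Adaptation can improve that move while leaving induced uptake unchanged. A single standardized inoculum could thus select the best strain for one route and reject the best for the other.

Endpoint. Specific uptake equals the decline in xylose concentration divided by the product of time and mean biomass concentration. Timing starts at pitching, includes any lag, and stops at a common point before xylose is depleted anywhere.

Comparisons. Isolates will be ranked against the original stock within each inoculum sugar. Because the limited evidence for reversal comes from another yeast, we will test the strain × inoculum interaction before combining any results.

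Decision. Glucose-grown results will guide Route A, and xylose-grown results will guide Route B. Finalists must also show acceptable xylitol yield and volumetric productivity in the actual feed.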